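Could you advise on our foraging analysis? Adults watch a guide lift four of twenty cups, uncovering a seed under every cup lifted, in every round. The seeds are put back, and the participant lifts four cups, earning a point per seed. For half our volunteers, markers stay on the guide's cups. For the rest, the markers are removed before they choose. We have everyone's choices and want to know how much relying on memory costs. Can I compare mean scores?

Yes, average each person's points per round and report the difference between groups, with a confidence interval, as your estimate of the memory cost. That reading can mislead when demonstrations include failures, because hiding them can prompt a minority to repeat everything, empty cups included. Those people lose points despite remembering every position, so individual strategies must be classified first. Your guide, however, always finds a seed. Anyone who copies exactly earns full marks, which means a shift toward copying cannot create a deficit. Go ahead with your planned comparison.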